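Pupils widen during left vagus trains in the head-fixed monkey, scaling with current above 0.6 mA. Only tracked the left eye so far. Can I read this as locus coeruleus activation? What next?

Not yet. Graded dilation fits locus coeruleus (LC) activation, but with only the left eye you can't exclude stimulation of the cervical sympathetic trunk, which would also scale with current. In rhesus the trunk runs alongside the vagus and sometimes merges with it, so it may even be inside the cuff.

Record both eyes next, under constant moderate light with fixation. I'd interleave sham trials with 0.2 to 1.2 mA, within his tolerated range, using about 20 trains per level spaced 20 to 30 seconds apart. If you have one camera, alternate eyes between blocks.

- Dilation only on the left, especially with lid retraction, points to sympathetic recruitment. Reduce the current or pulse width, or try reversing polarity. If it persists, check whether the trunk was separated at surgery and whether trains raise heart rate, since an enclosed trunk may need dissecting out of the cuff.
- Equal dilation in both eyes supports a central pathway.
- Bilateral dilation that is larger on the left suggests both, so use the right eye as your cleaner readout.

Even a symmetric response could be arousal from feeling the stimulus. Watch for swallowing, coughing and neck twitches, and compare with mild neck skin stimulation as a sensory control. Check for gaze shifts too, since they distort measured pupil size.

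Pupil size also tracks cholinergic and collicular activity, so a firm LC claim needs recordings there, ideally showing that firing precedes dilation. Clonidine suppression is easier but weaker evidence, because it sedates and affects the pupil itself. Until then, I'd report it as stimulation-evoked pupil dilation.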